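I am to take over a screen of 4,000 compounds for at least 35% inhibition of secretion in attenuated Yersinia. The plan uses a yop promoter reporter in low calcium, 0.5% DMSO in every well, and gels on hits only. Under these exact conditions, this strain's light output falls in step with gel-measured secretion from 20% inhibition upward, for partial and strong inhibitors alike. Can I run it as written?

Solvent effects are the first thing anyone would query, but controls and samples receive the same DMSO. I pause longer over choosing modest inhibitors by an indirect signal. If reduced activity can still drive full output, real hits look like blanks. With yop reporters, feedback can apparently require a block of around 70%, leaving compounds in the 30–50% range invisible.

For that to hurt me, the response would have to be flat across the losses I care about. This strain's response is already falling at 20%, in the conditions I will use, and that holds for partial inhibitors too. A 35% loss lies within its working range.

I'll go ahead with the reporter on all 4,000, set the cutoff from replicate noise, and keep the gels and routine toxicity checks for the hits.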